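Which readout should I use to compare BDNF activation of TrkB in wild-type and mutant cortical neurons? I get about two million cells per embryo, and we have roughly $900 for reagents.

I'd use western blots for phospho-TrkB over total TrkB. They suit your cell numbers and separate full-length receptor, about 145 kDa, from the truncated form, about 95 kDa, which could differ between genotypes.

Plate about 400,000 cells per well in 12-well plates, giving four or five wells per embryo. At around seven days in vitro, compare vehicle with 50 ng/mL BDNF for 5, 15 and 60 minutes, using any spare well for 5 ng/mL to catch a sensitivity shift. Lyse in about 60 microlitres with protease and phosphatase inhibitors, and block with BSA. Aim for at least four embryos per genotype across litters, counting each embryo as one replicate.

Buy BDNF, an activation-loop phospho-Trk antibody (TrkB Tyr706/707) and a total TrkB antibody, which will take most of the $900. Phospho-Trk antibodies generally cross-react with other Trks, but the BDNF-induced signal here is essentially TrkB. Normalise to the full-length band, with both genotypes on each gel, and borrow phospho-ERK antibody for a downstream check.

BDNF reaches only surface TrkB, which can differ even when totals match. If your mutation could affect trafficking, or you need activation per receptor, swap the 60-minute well for surface biotinylation of unstimulated neurons, borrowing reagents if possible. Then report phosphorylation both overall and per surface receptor.

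A phospho-TrkB ELISA is better for full dose curves, but one kit could consume most of your budget. Phospho-ERK immunostaining is better if only a subset of neurons is affected.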